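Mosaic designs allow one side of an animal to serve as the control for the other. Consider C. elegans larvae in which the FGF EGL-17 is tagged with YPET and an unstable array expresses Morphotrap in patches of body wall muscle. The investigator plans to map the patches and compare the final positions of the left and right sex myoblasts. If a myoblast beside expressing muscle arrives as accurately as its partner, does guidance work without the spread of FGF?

The comparison is informative only if the patches remove ligand. Morphotrap in body wall muscle does not visibly capture YPET-tagged EGL-17, although it captures worm Wnt/EGL-20. Migration stays normal even though it requires EGL-17 dispersal, so the two sides would agree for the wrong reason. Pairing controls for variation between animals but cannot supply a missing perturbation.

A better design uses the ligand's receptor as a sink, which needs no recognition of the tag. Combine single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH with endogenous egl-17::mNeonGreen and a myoblast marker. By sensitive spinning disk imaging, measure ligand on muscle and in myoblasts against no-sink controls matched for stage and position. Depletion is partial, and about half the myoblasts end up misplaced.

Tethering the endogenous ligand, as in egl-17::mNG::nlg-1TM, blocks dispersal and disrupts migration in essentially all myoblasts. Its activity control is expression in muscles touching the myoblasts of otherwise wild-type animals, where it disrupts migration as free ligand does.

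The investigator should therefore replace the mosaics with a comparison of sink, tethered and control animals, scoring both myoblasts after migration normally ends.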